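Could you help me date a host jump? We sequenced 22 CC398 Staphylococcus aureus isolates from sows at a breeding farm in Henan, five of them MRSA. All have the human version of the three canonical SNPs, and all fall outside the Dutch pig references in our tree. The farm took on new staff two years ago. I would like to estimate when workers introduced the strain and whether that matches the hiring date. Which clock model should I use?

Most people would start by dating the common ancestor of the sow isolates and calling that the jump. But there may have been no recent jump. China has its own decades-old, animal-adapted CC398 clade, which types as human and lies outside the classic livestock clade. It would give both of your results.

First, add Chinese animal genomes, including methicillin-susceptible ones, alongside regional worker and patient genomes and international references. Rebuild the core-genome tree with recombination masked. Then annotate host, SCCmec, resistance genes, scn, chp and sak.

If your isolates join a supported Chinese animal clade and lack a complete immune evasion cluster, call them regional livestock CC398. Finding tet(L) rather than tet(M) strengthens that call. A clock would then date diversification within an animal lineage, and could not by itself implicate your staff.

If they nest among human isolates and retain the immune evasion genes, a human introduction is worth pursuing, so sample the workers before dating it. Leave any other placement unresolved. Farm MRSA sampling is too thin to predict your result confidently.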